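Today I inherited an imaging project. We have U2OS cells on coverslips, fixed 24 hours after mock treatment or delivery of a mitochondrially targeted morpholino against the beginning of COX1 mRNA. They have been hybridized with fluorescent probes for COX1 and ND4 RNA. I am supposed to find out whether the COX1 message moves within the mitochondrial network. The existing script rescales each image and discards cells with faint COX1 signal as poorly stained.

Running that script could throw away the cells that responded best. A COX1-blocking morpholino cuts nothing, yet it can quickly remove much of the transcript from cultured human cells. Faint staining could be my result.

So I need abundance before location. I will keep exposure and scaling fixed, judge staining by ND4, and divide treated by mock COX1 intensity per mitochondrial area. I will cross-check by qPCR against nuclear and several untargeted mitochondrial RNAs, and measure mitochondrial DNA.

I also need sister cultures labeled under emetine to confirm that COX1 synthesis dropped. A morpholino bound near nucleotide 200 should leave synthesis and RNA intact. Purified mitochondria would mislead me as a benchmark, since they keep the message when silenced.

I will describe reduced translation only as a possible cause. Ribosome inhibitors send COX1 mRNA down, up or nowhere depending on the lab, and nobody knows why. I must verify depletion in U2OS, and start afresh if we silence ND4, because transcripts do not all behave alike.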